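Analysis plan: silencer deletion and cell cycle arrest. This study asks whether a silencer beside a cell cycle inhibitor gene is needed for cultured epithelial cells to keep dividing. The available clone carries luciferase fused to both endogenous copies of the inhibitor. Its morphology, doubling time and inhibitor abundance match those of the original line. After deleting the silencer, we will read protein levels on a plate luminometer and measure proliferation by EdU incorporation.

We will make the identical deletion in luciferase-tagged and untagged cells, comparing each with its own parent. Background-subtracted luminescence per cell will report expression, while EdU incorporation in untagged cells will decide the phenotype. Normal growth and abundance cannot exclude a mildly weakened fusion, which could accumulate without arresting division. Similar mRNA increases by RT-qPCR, with less arrest in tagged clones, will suggest tag interference. Because the frequency of such masking is unknown, tagged clones will count toward phenotypic conclusions only if a moderate allele affects both backgrounds equally.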